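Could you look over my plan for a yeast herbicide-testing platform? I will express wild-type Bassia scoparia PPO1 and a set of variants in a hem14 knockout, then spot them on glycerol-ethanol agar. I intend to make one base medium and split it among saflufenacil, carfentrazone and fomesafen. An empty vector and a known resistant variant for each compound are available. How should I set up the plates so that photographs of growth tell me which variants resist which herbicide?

Give each herbicide its own pH, chosen by testing wild type before you plate the unknowns. Yeast relying on B. scoparia PPO1 is more sensitive to saflufenacil at pH 3 than at pH 6, and more sensitive to carfentrazone at pH 6 than at pH 3. One base medium can leave a compound so weak that sensitive and resistant strains look alike.

1. Prepare glycerol-ethanol agar at pH 3 and at pH 6. Acidify after autoclaving, since agar heated in acid sets poorly.
2. At each pH, mix in each herbicide at 0, 5, 20, 100 and 500 µM. From a 100 mM DMSO stock, that takes 0, 0.05, 0.2, 1 and 5 mL per liter. Bring total DMSO to 5 mL per liter throughout.
3. Spot equal amounts of wild type, the appropriate resistant variant and the empty-vector strain.
4. Confirm that only the complemented strains grow without herbicide. If the empty-vector strain grows, sort out the strain or medium before continuing.
5. For each compound, find the pH and lowest dose that stop wild type while sparing the resistant control.

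Your leading candidates are 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6. Those doses are hundreds of times the enzyme IC50s. If a smaller dose separates your controls, use it, and if one pH separates them for every compound, you can keep a single base medium.

Be ready to handle fomesafen differently. Applied to the agar surface, it leaves this yeast growing at either pH even at 500 µM, although it potently inhibits the enzyme. If mixing it into the agar stops wild type and spares your resistant control, keep it on the platform. If wild type still grows, make no resistance calls from those plates and test fomesafen on purified enzyme or whole plants.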